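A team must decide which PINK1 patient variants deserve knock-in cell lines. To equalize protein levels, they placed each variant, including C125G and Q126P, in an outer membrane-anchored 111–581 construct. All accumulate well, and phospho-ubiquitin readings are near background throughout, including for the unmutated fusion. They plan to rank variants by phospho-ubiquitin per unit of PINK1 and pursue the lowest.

Start from what produces the band. Roughly, signal equals background plus a term proportional to PINK1 abundance, its activated fraction and its ability to phosphorylate ubiquitin.

The activated fraction appears to depend on TOM complex engagement and on a predicted helix, residues 111–135, packing against the C-terminal extension. An anchor bypasses TOM, so that fraction can approach zero even after depolarization, despite reports of Parkin recruitment. Dividing by abundance then ranks noise. It also hides the defects of C125G and Q126P, which impair TOM association.

It follows that the variants should be rebuilt in full-length PINK1. Express them at controlled levels in knockout cells beside wild type and inactive D384A. Apply vehicle or 10 µM CCCP for three hours and confirm OPA1 cleavage. For mitochondrial PINK1, phospho-Ser228 and phospho-Ser65 ubiquitin separately, calculate:

Relative signal = (band ÷ mitochondrial loading control) ÷ (the same ratio for depolarized wild type).

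Choose knock-ins from variants that lose phosphorylation here. Anchors have behaved inconsistently between laboratories, so check the premise by comparing unmutated anchored and HSP60-targeted 111–581.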